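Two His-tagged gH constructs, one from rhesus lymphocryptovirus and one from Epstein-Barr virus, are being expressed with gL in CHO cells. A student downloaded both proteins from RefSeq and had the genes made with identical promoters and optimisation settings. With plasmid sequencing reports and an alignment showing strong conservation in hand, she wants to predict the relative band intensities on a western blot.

Band strength depends on the encoded protein, which copies the design, which copies a genome assembly. An assembly error therefore passes every insert check. If it preserves the frame, overall identity barely changes either. It follows that only independent sequence can confirm the design.

RefSeq rhesus gH has such a probable error near residue 614, which removes a cysteine and severely reduces expression. Predict a much fainter rhesus band. Align the design, residue by residue, with the resequenced strain and homologues, correct that segment, and measure the ratio using dilutions from equal total protein.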